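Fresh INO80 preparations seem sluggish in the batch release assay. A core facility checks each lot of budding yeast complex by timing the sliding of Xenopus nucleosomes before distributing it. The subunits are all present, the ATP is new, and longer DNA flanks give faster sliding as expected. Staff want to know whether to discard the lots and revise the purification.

Change the test substrate before repurifying, because even healthy yeast INO80 is slow on frog histones. Reconstitute nucleosomes from yeast H2A, H2B and H3 plus Xenopus H4, an established stand-in. Assay one lot on the old and new substrates at 10°C, using identical long-flanked DNA, 40 nM enzyme and 10 nM nucleosomes. Expect good enzyme to work some forty to fifty times faster on the new one. A correct flank response occurs on either and cannot vouch for the substrate. Advise structural users to switch too, since frog histones also hide the conformational change that nucleotide triggers.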